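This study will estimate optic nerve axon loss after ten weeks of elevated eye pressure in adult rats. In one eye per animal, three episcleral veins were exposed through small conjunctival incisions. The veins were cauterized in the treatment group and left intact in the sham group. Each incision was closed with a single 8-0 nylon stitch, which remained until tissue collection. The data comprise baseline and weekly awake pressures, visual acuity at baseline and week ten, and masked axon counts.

The retained nylon consists of separate wound stitches, none of which encircles the globe. Delayed hypertension is a concern in shams that carry a continuous loop behind the limbus. A loop lying flat can raise pressure within three to five weeks, apparently by tightening, and so must be tied with visible gaps and validated weekly. Isolated conjunctival stitches cannot constrict the eye in that way. The sham group will therefore be analyzed as an ordinary surgical control.

1. The animal will be the unit of analysis, represented by its operated eye. Counts from several fields in one nerve will be combined into a single estimate of total axon number.
2. Animals will be analyzed in their assigned groups. Exclusions for infection, surgical injury or unreadable tissue will be decided before the group codes are revealed, and will be reported with reasons.
3. Weekly pressures will be plotted for each animal and summarized by group. Cumulative exposure will be calculated as the area under the curve of pressure minus baseline, using the trapezoidal rule.
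4. The primary comparison will be the difference in mean axon number between cauterized and sham eyes, assessed with Welch's t test and reported with a 95% confidence interval. Percentage loss will be calculated as 100 × (sham mean − cauterized mean)/sham mean.
5. Week-ten acuity will be compared by linear regression, with group and baseline acuity as predictors. This separates the effect of cautery from changes that both groups experience through surgery or time.
6. An exploratory analysis will relate axon number to cumulative pressure exposure within the cauterized group.

The primary result will be interpreted as axon loss attributable to vein cautery, over and above any effect of opening and closing the conjunctiva. No additional control group or change to the wound closure is required.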